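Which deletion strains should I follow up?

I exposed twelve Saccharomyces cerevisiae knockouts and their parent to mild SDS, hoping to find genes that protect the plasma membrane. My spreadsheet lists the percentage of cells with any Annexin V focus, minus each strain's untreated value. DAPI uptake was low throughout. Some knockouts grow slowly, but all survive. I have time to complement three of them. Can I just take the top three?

That ranking could select strains for their proportion of mothers. Bud scars expose phosphatidylserine without treatment, and subtraction fails when SDS shifts that proportion or wounds a mother that was already positive.

Repeat the staining with red Annexin V followed by Calcofluor white, and collect whole-cell stacks. Ignore foci on chitin rings, because those are scars. Do count foci on chitin spots, because chitin also builds up at wounds. Rank on the treated-minus-mock difference in 100 × (cells with a non-scar focus) / (cells scored), listing lysed and uniformly bright cells separately. The scar signal has not been widely tested, so inspect each strain's mock for it.

Don't let low DAPI uptake reassure you, either. Wounds seem to reseal rapidly using calcium, and blocking repair can raise uptake from a small minority to most cells. Give undigested candidates 15 minutes in DAPI medium with no addition, SDS, 20 mM EGTA, or both. Strong uptake confined to the combination supports wounding, but EGTA may sensitize cells, so treat it as confirmation only.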